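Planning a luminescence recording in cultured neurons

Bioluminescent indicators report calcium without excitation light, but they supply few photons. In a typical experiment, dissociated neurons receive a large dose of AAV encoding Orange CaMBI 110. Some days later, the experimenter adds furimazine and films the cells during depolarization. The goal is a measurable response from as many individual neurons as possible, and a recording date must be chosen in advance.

Longer expression does not guarantee more signal. In excess, this indicator collects into puncta, and the affected neurons lose most of their bioluminescence and their response to stimulation. Their fluorescence persists, so its pattern is a better guide than its brightness.

Schedule high-dose cultures for the fourth day after transduction, since aggregation may be extensive by the fifth. Insure against a failed session by transducing batches on different dates. From the third day, count punctate cells daily at high magnification. Proceed when fluorescence is diffuse and a sister culture's luminescence increases in about 30 mM potassium. Omit any punctate cells before examining responses, and state the proportion omitted, because including them understates the response.

A dim culture requires inspection before any postponement. Weak, even fluorescence may improve with another day. A punctate culture should be replaced by one imaged sooner or given less virus.

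This schedule rests on sparse evidence and should yield to the experimenter's own counts. Smaller doses may delay the window, and it does not extend to animals or other indicators.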